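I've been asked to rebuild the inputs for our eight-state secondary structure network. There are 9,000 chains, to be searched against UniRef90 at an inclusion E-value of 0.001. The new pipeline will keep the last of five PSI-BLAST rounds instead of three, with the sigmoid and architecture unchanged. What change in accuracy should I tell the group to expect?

We would be increasing a search's reach and counting on a better description of its starting point. Those aims can part company, since the further afield the evidence comes from, the less it need resemble the thing described. Our extra recruits could share a fold with the query while differing in turns and strand lengths, probably weakening the signal at each residue. If I promise a gain, we may end up hunting for a nonexistent bug.

I'll warn that we could lose about a point, though experience elsewhere is mixed. Early profiles can predict secondary structure better than late ones, so I'll also propose stacking rounds 1 and 2, as 40 raw log-odds columns beside the one-hot encoding. Before the full rebuild, I'll compare that with rounds 3 and 5 on a subset, using several seeds and scoring validation chains. I'll test the sigmoid separately, expecting at most a small advantage for raw scores.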